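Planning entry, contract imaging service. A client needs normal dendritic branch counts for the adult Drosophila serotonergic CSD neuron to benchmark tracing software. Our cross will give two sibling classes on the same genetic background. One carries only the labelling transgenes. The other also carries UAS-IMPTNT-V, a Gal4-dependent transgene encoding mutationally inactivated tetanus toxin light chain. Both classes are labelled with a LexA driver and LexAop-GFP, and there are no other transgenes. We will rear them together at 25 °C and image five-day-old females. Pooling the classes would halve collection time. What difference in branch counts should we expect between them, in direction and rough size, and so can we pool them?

What you will record is the number of GFP-labelled branches you can resolve, and what your client wants is the normal arbor. For the classes to differ, the extra transgene would have to change either the neuron or how well you see it.

The obvious route is through the toxin, since active tetanus light chain cleaves synaptobrevin, and blocking release can alter dendritic development. One could also wonder whether a strongly expressed inactive version is entirely inert. But both concerns require the protein to be made, and your flies contain no Gal4. LexA binds its own operator sequences and does not recognise UAS. That holds even if your driver uses the Gal4 activation domain, because the DNA-binding domain determines the target. Any basal leak would therefore supply only small amounts of a protein whose protease activity has been disabled, which gives little reason to expect altered branching.

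The insertion could matter independently of its product if it disrupted a gene involved in dendrite growth. Your carriers have just one copy, however, so this would need a dominant effect on this arbor, and nothing you describe points to one. The shared background and common rearing remove the more ordinary sources of a class difference, while age and sex are already matched.

That leaves visibility, because dimmer labelling would hide fine twigs and lower the count without changing the cell. Both classes carry the same driver and reporter, and UAS sites do not compete for LexA, so brightness should be equivalent. Variation among individual flies and among tracings should greatly exceed anything attributable to genotype.

Expect essentially zero difference in branch counts, with no predicted direction. Pool the two classes as your normal reference and take the saving in collection time. I am highly confident of this, and no extra control is needed.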